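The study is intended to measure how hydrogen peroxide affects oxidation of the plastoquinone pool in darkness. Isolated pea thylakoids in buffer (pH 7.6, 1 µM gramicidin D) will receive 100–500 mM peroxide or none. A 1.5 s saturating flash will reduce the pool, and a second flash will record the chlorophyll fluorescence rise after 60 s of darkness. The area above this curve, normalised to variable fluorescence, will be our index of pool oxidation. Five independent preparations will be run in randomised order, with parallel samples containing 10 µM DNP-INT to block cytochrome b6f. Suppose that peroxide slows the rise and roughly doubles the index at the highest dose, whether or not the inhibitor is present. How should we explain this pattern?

This pattern should not be read as evidence that peroxide oxidises the plastoquinone pool. Damage to photosystem II is the more likely explanation, and the index cannot separate it from any real oxidation.

The area above the fluorescence rise measures available electron acceptors only if photosystem II delivers electrons at the same rate in every sample. Our doses of 100–500 mM are roughly ten thousand times or more the micromolar levels that illuminated thylakoids generate. At such concentrations, peroxide can reduce the manganese cluster and inactivate water oxidation, and it can also attack the acceptor side. Impaired centres fill the pool more slowly, so the rise is delayed and the area grows even if the pool began in the same redox state. Normalising to variable fluorescence corrects the amplitude but not the slower electron delivery. Only the treated samples suffer this damage, it increases with dose, and it pushes the index in the direction observed.

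Persistence with DNP-INT argues against a route through cytochrome b6f. However, direct chemical oxidation and photosystem II damage would both be insensitive to the inhibitor, so it cannot distinguish them. Replication and randomisation will not help with this either.

We will therefore give the same peroxide exposure to dark-adapted thylakoids whose pool is already oxidised, omitting the first flash. An increased area there cannot reflect extra reoxidation and would expose the artefact. We will also compare Fv/Fm and, after removing the peroxide by washing, oxygen evolution with an artificial photosystem II acceptor. The main experiment will then be repeated at micromolar to low millimolar doses that leave these measures unchanged. Any claim of pool oxidation will rest on an effect at those doses, ideally confirmed by rapid extraction and HPLC measurement of plastoquinone and plastoquinol.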